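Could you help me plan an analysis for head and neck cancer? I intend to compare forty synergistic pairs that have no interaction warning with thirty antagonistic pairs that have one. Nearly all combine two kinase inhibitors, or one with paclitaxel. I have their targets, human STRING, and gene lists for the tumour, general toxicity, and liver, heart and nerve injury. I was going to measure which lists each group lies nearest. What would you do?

I would score enrichment after propagation. For drugs like yours, path distances put the synergistic group nearer both tumour and toxicity genes in most cancers. That could be a matter of having more or better-connected targets, or it could be true heart and nerve toxicity that warnings omit, and neither account is the clear favourite.

First, keep STRING links above 400 and walk randomly from each pair's combined targets with a 0.5 restart probability. Next, rank the non-target genes and cut at the elbow, where the curve lies farthest from the line connecting its ends. Submit the genes above it to positive-tailed, preranked enrichment, using separate lists of 5–500 genes. Then compare normalized scores for your forty and thirty pairs, testing both ways.

You will probably see higher tumour scores among the forty, and higher general toxicity and liver scores among the thirty. Expect heart and nerve scores to remain higher among the forty. Harm, synergy and drug class are all candidates for explaining these gaps, so report them as group differences and seek measured toxicity data for the heart and nerve signals.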